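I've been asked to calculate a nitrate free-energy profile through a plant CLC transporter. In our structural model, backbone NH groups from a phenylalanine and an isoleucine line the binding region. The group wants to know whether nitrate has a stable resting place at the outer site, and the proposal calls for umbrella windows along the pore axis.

Those two side chains need attention even though neither touches nitrate. In CLC-ec1 under CHARMM36, with E148 protonated and outside the pore, a two-chloride minimum exists when F357 χ1 is held near −160°. It is missing near −70° and in short unrestrained-torsion windows. That isn't established for my protein or anion, so I need to test it.

I'll plot both residues' torsions in every window. Then I'll relaunch from each rotamer, torsions free, at the outer site, my reference state, and the entry and exit regions. One start gets repeated with fresh velocities.

If mean forces on nitrate differ more between rotamers than between repeats, my sampling is incomplete. Matching forces and populations would clear only the windows I tested. Neither outcome tells me whether the site is stable.

Given a mismatch, I'll compute a restrained profile for each rotamer and torsional profiles at each occupancy. I'll then bias torsion and nitrate together, converge from the different starts, and judge the outer site with the torsion integrated out.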